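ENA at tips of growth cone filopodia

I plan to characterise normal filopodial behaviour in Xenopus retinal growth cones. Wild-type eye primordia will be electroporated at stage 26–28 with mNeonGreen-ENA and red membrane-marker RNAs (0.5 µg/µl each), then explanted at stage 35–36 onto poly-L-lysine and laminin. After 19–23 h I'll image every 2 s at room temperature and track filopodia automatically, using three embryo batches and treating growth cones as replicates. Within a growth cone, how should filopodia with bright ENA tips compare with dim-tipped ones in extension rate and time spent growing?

ENA keeps actin barbed ends elongating by resisting capping and delivering profilin-actin, so more at a tip should favour growth. Extra tagged ENA could shift overall filopodial length or number, but filopodia within one growth cone share that expression level. Erasing their ranking would require something like saturating every tip, which is unlikely where bright and dim tips coexist. Extension also depends on retrograde flow and adhesion, so some bright tips will stall.

Bright-tipped filopodia should therefore extend faster on average and spend more time growing, while dim-tipped ones pause or retract more often. Expect a modest difference, with considerable overlap between the groups.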